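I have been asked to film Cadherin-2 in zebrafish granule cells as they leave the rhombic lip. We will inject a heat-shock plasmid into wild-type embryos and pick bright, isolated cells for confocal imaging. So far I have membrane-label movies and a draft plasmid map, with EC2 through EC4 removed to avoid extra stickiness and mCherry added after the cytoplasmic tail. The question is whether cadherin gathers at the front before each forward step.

A quick movie with this plasmid could pass off arrested cells as resting ones. A cadherin that cannot adhere but keeps its tail resembles a dominant negative, probably competing for catenins, and cells can look healthy and polarized while going nowhere.

So mCherry must replace the tail. I will leave EC2–EC4 deleted and keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and the charged residues just after it. That protein should pair sideways with the fish's own cadherin while letting even bright cells migrate. Going back to full length would not help, since that can also stop them.

The danger of the draft design is inferred from a related construct, so I need controls. I will compare my brightest cells with unlabeled neighbors for departure, chain formation, speed and direction, using a dominant negative to show disruption. I also need colocalization and co-immunoprecipitation with differently tagged full-length cadherin, plus a membrane counterstain. Then I can measure the front third's share of total fluorescence, separately during rest and elongation.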